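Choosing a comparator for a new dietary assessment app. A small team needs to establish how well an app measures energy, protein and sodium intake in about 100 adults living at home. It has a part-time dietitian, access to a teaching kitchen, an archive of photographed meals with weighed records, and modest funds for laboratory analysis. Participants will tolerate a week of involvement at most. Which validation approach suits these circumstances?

I would use 24-hour urine collections for protein and sodium, and a weighed food record for energy. Urine has errors independent of self-report and is cheap to analyse. Doubly labelled water is the better energy reference, but would probably exhaust your budget.

- Start by running the photo archive through the app to catch recognition and portion errors, provided those images were not used in training.
- Train participants in groups in the teaching kitchen, then have them use the app for seven days. About eight people a week keeps the dietitian's load manageable.
- Collect three days of weighed records, including a weekend day. Have participants log in the app before weighing, and hide its estimates.
- Obtain two nonconsecutive 24-hour urines for nitrogen, sodium and creatinine. Add a third if tolerated, since sodium varies greatly between days. Spot samples are not an adequate substitute.

Estimate daily protein as urinary nitrogen in grams divided by 0.81 and multiplied by 6.25, and sodium as excretion divided by about 0.9. Set completeness rules beforehand using collection times, missed voids and creatinine, or PABA recovery if affordable.

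Report mean bias, Bland–Altman limits and correlations adjusted for day-to-day variation. With 100 people, the 95% confidence interval for bias will be about 0.2 standard deviations of the differences either side. Describe the energy result as relative validity, since both methods can miss the same food, and check underreporting against predicted energy requirements.

If more money appears, add seven-day doubly labelled water in about 20 people. If home weighing proves too demanding, use three interviewer-led recalls, at the cost of more dietitian time. Feeding known meals in the kitchen is better if your main concern is technical accuracy, but says little about home use.

Pilot with five people and recruit about 120, because incomplete urines are common. Ask about cooking and table salt too, as the app may miss both.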